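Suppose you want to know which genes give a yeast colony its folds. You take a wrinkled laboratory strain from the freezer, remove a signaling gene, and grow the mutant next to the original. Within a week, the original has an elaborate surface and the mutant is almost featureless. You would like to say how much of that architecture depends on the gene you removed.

What you have measured is the gene's importance given everything else that is broken in that strain. Sharing a mutation between control and mutant does not cancel an interaction.

Take the Σ1278b pair MLY40α and MLY41a, which supposedly differ only in mating type. The α strain also has an early stop in RIM15, yet it still wrinkles quite well. Remove TPK2 or MGA1 from the intact partner, and little happens. Remove either from the α strain, and much of the architecture disappears. You would credit one gene with the work of two.

So sequence first, and make your knockout where RIM15 is intact. If the mating types disagree, cross that knockout to a differently marked rim15 deletion, and compare all four genotypes within each mating type, because α colonies here are a bit simpler anyway. Ask whether the double loses more structure than both singles combined. This picture rests on qualitative scores, so check it by restoring RIM15, and never assume that another α stock carries the allele.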